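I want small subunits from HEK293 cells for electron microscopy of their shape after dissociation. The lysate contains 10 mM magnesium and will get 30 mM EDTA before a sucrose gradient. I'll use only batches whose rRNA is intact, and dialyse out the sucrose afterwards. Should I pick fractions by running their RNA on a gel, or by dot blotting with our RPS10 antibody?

Most people would worry about degraded RNA spoiling the gel, but you're already screening for that.

What matters more is that your label must survive the preparation. A treatment that removes one ingredient can take vulnerable components along, so the object remains while its label goes missing. Microscopists meet this pattern in rice leaves, where brief fixation and chemical clearing can erase a fluorescent marker, possibly because the fixative penetrates poorly. Positive cells then get scored as negative.

Your label is RPS10, and withdrawing magnesium loosens the RNA that holds it. The dot blot would send you to fractions with no subunits to image.

Use the RNA gel. At 30 mM EDTA, human RPS10 appears to come off almost entirely and stays near the top of the gradient. RPLP0 partly detaches from the large subunit, so it is a poor guide to that boundary too. Record absorbance, run RNA from every fraction, and take those rich in 18S with little 28S. Don't borrow positions from an untreated run, since treated subunits sediment more slowly.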